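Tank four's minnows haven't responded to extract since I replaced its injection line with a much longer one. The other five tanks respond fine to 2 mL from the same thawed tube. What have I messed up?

Most likely the extract is still sitting in the line. Tubing with a 2 mm bore holds about 3 mL per meter, and standard 4 mm airline holds about 13 mL, so a longer line can swallow the whole 2 mL dose. A flush that cleared the old line may no longer be enough.

To check, move the outlet into a beaker and inject 2 mL of water with food coloring, exactly as you would in a trial. If the color doesn't emerge, keep pushing water through and note how much it takes to run clear. The fix is to chase each dose with at least that much tank water, usually two to three times the line's volume. Push it gently, and use the same flush for every tank and for blanks so that the disturbance is equal. If the volume is enough to startle the fish, switch to shorter or narrower tubing. Rinse the line into the beaker before reconnecting it, so that old extract doesn't enter the tank.

If little comes out even with a generous flush, look for a leaking connector, a kink or trapped air, and reseat and prime the line. If delivery is fine, check that the outlet sits where the old one did, ideally near the airstone and away from the filter intake. Dye in a matching tank without fish will show how quickly it spreads.

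Should all that look right, give the fish a water change and a day or two of rest, then add 2 mL directly by pipette, after a water blank delivered the same way. A response points back to the line, which I'd replace with well-rinsed tubing of the original type. No response points to the fish or their water, so check pH and ammonia and try a fresh group.

If the dye confirms the problem, exclude tank four's trials since the swap as failed deliveries and rerun them.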